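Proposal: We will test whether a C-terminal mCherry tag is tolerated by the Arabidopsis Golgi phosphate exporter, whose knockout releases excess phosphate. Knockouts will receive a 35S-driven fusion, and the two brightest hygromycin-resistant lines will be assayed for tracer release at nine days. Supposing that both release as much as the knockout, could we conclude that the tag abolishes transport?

Review: These lines would ask an unusually plentiful protein to report on its ordinary behaviour. Copies that outnumber their partners often end up in the wrong place. Microscopists meet this when tracking RNA with fluorescent Cas9: with much protein and probably too little guide RNA, it gathers in nucleoli and adds background.

Your promoter and selection for brightness supply the surplus. Where it goes cannot be deduced from Cas9, but for this exporter a little reaches the plasma membrane, where it probably releases phosphate directly. Efflux would read high, and you might reject a harmless tag.

So the conclusion would not follow. Strong overexpression can match the knockout's efflux even when growth is rescued and most fluorescence is in the Golgi. Please judge the tag in at least two native-promoter lines, measuring transcript relative to wild type and assaying wild type and knockout alongside. Normal efflux there would show that the fusion works. Move the 35S construct to a separate gain-of-function test in wild-type leaves, against empty vector, where a rise cannot mean failed complementation.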